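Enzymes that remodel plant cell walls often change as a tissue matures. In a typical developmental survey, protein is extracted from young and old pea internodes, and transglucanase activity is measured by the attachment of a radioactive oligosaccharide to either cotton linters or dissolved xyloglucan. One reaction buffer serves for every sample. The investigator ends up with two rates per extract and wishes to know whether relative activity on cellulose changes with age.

The protein content of the buffer must be settled first. Transglucanase can adsorb to cotton, which probably confines it to a few chains. A customary 0.1% bovine serum albumin (BSA) may therefore leave the cotton rate severely depressed, while the xyloglucan rate is unaffected. Protein-rich extracts may even look better merely because they coat the fibres.

For each extract, measure both rates with 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, always wetting 20 mg of cotton with 20 µl of mix. Improvement on cotton alone indicates a surface effect, whereas improvement on both donors suggests stabilisation. Adopt the lowest level that brings cotton activity near its maximum in all extracts. About 3% is a reasonable first guess, although it derives from a single enzyme.

Measure retention across the same series. Hold extract on cotton overnight, humid and without acceptor, then elute for six hours and assay on xyloglucan. Divide by the activity of extract processed identically without cotton. If this fraction grows with BSA, adsorption is the likely explanation. Even optimised ratios do not predict activity within living walls.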